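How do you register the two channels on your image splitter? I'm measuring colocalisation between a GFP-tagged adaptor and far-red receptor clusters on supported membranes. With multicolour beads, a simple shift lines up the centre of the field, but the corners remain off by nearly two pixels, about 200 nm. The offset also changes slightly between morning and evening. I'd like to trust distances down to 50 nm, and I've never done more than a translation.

Use a bead-derived affine transform, which handles the rotation and magnification differences that a shift leaves behind. Registration to 10–20 nm is realistic.

1. Let the system warm up for an hour, and lock the splitter adjustments.
2. Image sparse 100 nm multicolour beads on glass in buffer, with your experimental filters and focus. Step the stage to collect several hundred positions, including the corners.
3. Fit each spot with a 2D Gaussian, pair them using your existing shift, and reject aggregates.
4. Fit the transform with fitgeotrans in MATLAB or estimate_transform in scikit-image.
5. Test it on beads excluded from the fit and plot the residual vectors. If a pattern remains, use a second- or third-order polynomial, or a local weighted mean with dense coverage.
6. Transform your fitted coordinates, leaving the raw images untouched.

Take beads before and after each session, and hourly until you know the drift. If it is uniform, just update the translation.

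Your 50 nm limit also depends on localisation precision, probably worst for GFP. With 20 nm precision per axis in each channel, coincident spots appear about 35 nm apart on average. Measure one target carrying both colours on your membranes to see what zero distance looks like.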